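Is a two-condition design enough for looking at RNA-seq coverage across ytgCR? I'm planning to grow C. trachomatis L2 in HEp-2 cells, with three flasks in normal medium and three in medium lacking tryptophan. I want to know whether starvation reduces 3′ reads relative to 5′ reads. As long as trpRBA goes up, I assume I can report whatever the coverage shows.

Add three flasks with 120 µM indolmycin in the tryptophan-free medium. Leaving out tryptophan switches on trpRBA but doesn't lower the ytgCR 3′:5′ ratio. Indolmycin and interferon-gamma each do, so your check could pass while you miss a real response.

Keep all nine flasks on one schedule in HEp-2, and compare coverage before and after the gene's three back-to-back tryptophan codons. If neither treatment lowers the ratio, troubleshoot. If both do, medium is enough. If withdrawal induces trpRBA but only indolmycin shifts coverage, keep using the drug.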